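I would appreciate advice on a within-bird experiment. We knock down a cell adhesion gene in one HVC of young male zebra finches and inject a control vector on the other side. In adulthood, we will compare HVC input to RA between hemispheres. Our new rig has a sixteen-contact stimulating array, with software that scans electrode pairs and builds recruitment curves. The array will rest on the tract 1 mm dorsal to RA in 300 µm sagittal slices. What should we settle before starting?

The detail that stands out is the millimeter of tract that must survive inside a slice only 300 µm thick. A straight fiber running at angle θ to the slice passes through its whole thickness t within t/tan θ, which is about 600 µm at 26°. HVC and RA can share a lateral coordinate without their axons keeping to it, and no pair of contacts can recruit an input severed between the array and the cell.

I would proceed in this order.

1. Fit the slicer with a ramp of about 26°. After a midline cut, attach each hemisphere by its medial face, dorsal side down the slope. Check left and right separately, because a consistent mounting error on one side could pass for a knockdown effect.
2. Take 300 µm sections and select the one with the fullest incoming tract and the most RA, which should span over 600 µm.
3. Patch at −70 mV with fast inhibition blocked, and let the software find the pair that evokes the largest response.
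4. Have it accept a plateau only if tripling the intensity leaves the amplitude unchanged. This shows that you have recruited the available fibers, but cannot reveal those already cut.
5. Collect single-fiber responses from the successful trials at settings that fail 25–75% of the time.
6. Run these steps first in uninjected birds, leaving one hemisphere flat and alternating which one. Support for the tilt is limited to one laboratory's experience, so look for higher maximal currents alongside comparable single-fiber currents. If there is no advantage, inspect the ramp direction and test neighboring slopes.
7. In experimental birds, cut both sides at the chosen angle. Divide each cell's plateau by the mean single-fiber current for its age and condition.

The quotient presumes linear summation and should be presented as the minimum number of inputs.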